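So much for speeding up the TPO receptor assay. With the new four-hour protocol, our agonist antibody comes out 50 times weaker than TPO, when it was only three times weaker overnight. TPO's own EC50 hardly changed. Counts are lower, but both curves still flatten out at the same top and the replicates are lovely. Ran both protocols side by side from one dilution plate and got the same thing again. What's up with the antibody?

Your antibody probably hasn't reached equilibrium by four hours. At low concentrations it may bind, or assemble active receptor dimers, more slowly than TPO. High concentrations get there quickly, so you keep the same top while the EC50 shifts right. It may also sustain signaling longer than TPO, gaining ground overnight.

To check, run both curves at 2, 4, 8 and 20 hours, and compare phospho-STAT5 onset with each at its overnight EC80. Also try prebinding each to cells for two hours in the cold, then warming without washing for the four-hour assay. A selective gain for the antibody supports slow binding, though no gain doesn't exclude it.

If prebinding or eight hours reproduces the overnight ratio, use that for this antibody. Otherwise, keep overnight for potency comparisons, since four hours will penalize slow agonists. Even the threefold gap may still be changing, so add a later reading and report each ratio with its time.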